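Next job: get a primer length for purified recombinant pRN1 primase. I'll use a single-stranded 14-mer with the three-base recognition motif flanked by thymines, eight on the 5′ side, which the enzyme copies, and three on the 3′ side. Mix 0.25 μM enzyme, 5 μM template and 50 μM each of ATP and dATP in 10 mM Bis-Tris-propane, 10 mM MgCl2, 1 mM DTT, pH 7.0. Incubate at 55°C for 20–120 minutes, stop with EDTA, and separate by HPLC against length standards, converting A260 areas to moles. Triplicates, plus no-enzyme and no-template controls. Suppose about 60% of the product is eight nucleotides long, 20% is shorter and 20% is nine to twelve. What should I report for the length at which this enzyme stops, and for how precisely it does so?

Your template offers just eight thymines to copy, so an enzyme that counts to eight and one that simply runs off the end would give the same main peak. Eight may well be the intrinsic length, but this template could produce that result entirely by itself.

The nine- to twelve-nucleotide products exceed the available template. A short oligo(dA) primer pairs weakly with oligo(dT) at 55°C, so slippage or reannealing followed by extension is plausible, and untemplated addition could contribute. These products make up half of everything outside the main peak, enough to distort any estimate of precision substantially.

Check the standards too. An ATP-initiated primer carries a 5′ triphosphate and a ribonucleotide, so it could elute a position or more away from ordinary DNA of the same length. Mass spectrometry of the main peak would settle that.

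Report that about 60% of the product is eight nucleotides long on this template, without calling that the enzyme's stopping length or precision. To measure those, use a mixed-sequence template with roughly 20 or more copyable bases, ATP and all required dNTPs, and early time points. A peak that stays at eight there would demonstrate intrinsic termination.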